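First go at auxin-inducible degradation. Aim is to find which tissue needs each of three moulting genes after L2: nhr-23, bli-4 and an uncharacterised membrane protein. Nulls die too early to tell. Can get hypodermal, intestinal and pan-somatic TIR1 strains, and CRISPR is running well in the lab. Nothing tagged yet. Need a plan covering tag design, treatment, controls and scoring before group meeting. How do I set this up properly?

Tag each endogenous gene with AID* and a fluorophore. Tag NHR-23 at its C terminus, or check the CGC for an existing strain. TIR1 only reaches cytosolic or nuclear degrons, so check the membrane protein's topology. BLI-4 is largely luminal, so use tissue-specific RNAi or conditional deletion there.

Confirm that tagged homozygotes are healthy, then cross to all three TIR1 strains. Move synchronised late L2s onto 1 mM IAA plates, kept dark, testing pan-somatic first. Include vehicle, TIR1-only and tag-only controls, and check fluorescence loss after two hours. If degradation occurs without auxin, use TIR1(F79G) with 5-Ph-IAA.

Score about 50 worms per condition, blind, in three runs, recording stage, arrest and stuck cuticle at 24 and 48 hours.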